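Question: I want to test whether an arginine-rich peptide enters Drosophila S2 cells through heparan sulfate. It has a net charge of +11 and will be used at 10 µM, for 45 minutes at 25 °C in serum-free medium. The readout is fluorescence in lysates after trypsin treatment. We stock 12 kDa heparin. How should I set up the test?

Best answer: Your obvious competitor is a polymer that binds many copies of its target. Plenty of polymer spreads the targets thinly, but a little can crowd them together into something cells ingest efficiently.

Here each chain, with about 55 negative charges, might hold five peptides. Below roughly 24 µg/mL, or 2 µM, peptide would outnumber the sites. A single dose there could show extra uptake and persuade you that heparan sulfate is irrelevant.

Scarce, long heparin can boost a cationic protein's entry severalfold at 37 °C, probably because aggregates are endocytosed. For insect cells at 25 °C that is only a suspicion, and low doses can also inhibit, so titrate before committing to replicates. Try 0, 2, 6, 24, 75 and 150 µg/mL. The competition control starts around 75, where sites exceed peptide threefold.

Don't filter the mixtures. Look for particles by dynamic light scattering at zero, low and high heparin. If a dose enhances uptake, repeat it at 4 °C beside chilled peptide alone, and separately with a 20-residue fragment. Aggregate uptake should give way to inhibition in the first test and be absent in the second.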